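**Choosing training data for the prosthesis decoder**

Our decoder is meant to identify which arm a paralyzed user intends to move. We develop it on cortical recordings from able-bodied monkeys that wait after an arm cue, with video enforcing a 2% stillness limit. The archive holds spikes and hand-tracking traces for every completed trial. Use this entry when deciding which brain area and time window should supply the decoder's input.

The usual choice is whichever area and window decode best, but that can reward tiny arm-specific movements that passed the video limit. Feedback from such movements may be unavailable in a paralyzed user.

1. Zero each hand's traces before the cue, because a later baseline can mask the first twitch.
2. For every monkey separately, predict the cued arm from completed trials' motion with cross-validated linear discriminant analysis. Cover cue and delay, and compare with permuted labels. This identifies animals whose movements give away the answer.
3. Overlay each hand's motion on the neural tuning, since coincident timing flags doubtful windows, especially early bursts.
4. Rank areas and windows using monkeys whose motion is at chance. This step matters most, because a burst found only in animals that twitch may not transfer to the user.
5. Mark the choice as provisional if no monkey qualifies. Predictive motion raises doubt without proving that it caused the tuning.
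6. Record whether electromyography was available, because video cannot exclude isometric contraction.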